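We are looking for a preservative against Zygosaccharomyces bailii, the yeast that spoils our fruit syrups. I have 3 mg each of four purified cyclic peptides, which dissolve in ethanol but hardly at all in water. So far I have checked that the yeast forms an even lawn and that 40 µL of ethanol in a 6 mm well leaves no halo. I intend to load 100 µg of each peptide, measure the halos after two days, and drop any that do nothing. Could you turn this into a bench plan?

The most important change is to test each peptide over several orders of magnitude. You might expect a poorly soluble compound's halo to level off once the liquid is saturated, making a heavy load the safest test. However, a hydrophobic peptide can clear a wide halo at a small dose and none at ten times that dose. Testing only 100 µg could eliminate your best candidate.

1. Make a 2.5 mg/mL stock of each peptide. Dilute it in ethanol to deliver 0.05, 0.5, 5, 50 and 100 µg, always in 40 µL. Write down each concentration as well as each mass, and include an ethanol control.

2. Use that pilot to lay out replicate plates. Separate well centers by the largest halo diameter plus a margin, bearing in mind that a middle dose may need the most room.

3. Add roughly twofold steps below and above each peptide's best dose. Take particular care to fill the gap between the highest dose that inhibits and the next one that fails.

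4. Repeat any blank heavy load next to an active dilution from the same tube. If only the dilution works, neither spoiled stock nor insensitive yeast explains the blank.

5. Graph all doses, blanks included, and record the lowest active, best and highest active dose. Use a conventional fit only if halos grow steadily, and only within the doses tested.

6. If halos decline, inspect the wells for precipitate and run a broth dilution series, reading every concentration. Continued inhibition in concentrated broth cultures would point toward poor delivery through agar, although these checks are not validated diagnostics.

Drop a peptide from this screen only when its whole series is blank. Evidence for vanishing halos is narrow and comes from antibacterial testing, so they may not occur with your yeast. The pilot will let you see for yourself.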